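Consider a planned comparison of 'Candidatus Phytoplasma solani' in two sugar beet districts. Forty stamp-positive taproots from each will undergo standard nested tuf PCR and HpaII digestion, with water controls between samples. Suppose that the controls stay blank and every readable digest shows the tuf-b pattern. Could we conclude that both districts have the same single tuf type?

Carry-over is the familiar explanation for identical nested PCR results, but the interspersed blank controls argue against it.

The important word is "readable". Agreement among successful measurements says little about the unsuccessful ones, and even that agreement is only as fine as the test's power to discriminate.

Here, nearly half of the roots may yield no usable product, through a failure whose cause remains unidentified. Among the rest, the tuf-b pattern could equally represent tuf-d. Districts dominated by different types could thus be declared identical.

The conclusion must wait for two additions. Extracts with weak or absent bands should be reamplified with fusAF1/tufBR1 and then semi-nested fusAF2/tufBR1, which usually supplies most of the missing products. All products should be digested separately with TaiI at 65°C as well as HpaII at 37°C, beside references made with matching primers. Compare the districts on these assignments, stating how many roots each system typed and how many remain untyped.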